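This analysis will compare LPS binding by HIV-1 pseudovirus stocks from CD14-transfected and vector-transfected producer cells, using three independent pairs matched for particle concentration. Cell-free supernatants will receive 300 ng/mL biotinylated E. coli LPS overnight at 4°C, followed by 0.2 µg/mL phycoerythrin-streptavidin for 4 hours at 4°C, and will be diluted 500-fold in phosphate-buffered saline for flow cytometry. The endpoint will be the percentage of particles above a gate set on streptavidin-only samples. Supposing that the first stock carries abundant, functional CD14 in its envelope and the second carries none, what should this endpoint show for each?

The CD14 stock should show a clear population above the gate in all three pairs, while the vector stock should stay at or near the streptavidin-only background. The exact positive percentage will depend on CD14 copies per particle and instrument sensitivity.

CD14 binds LPS with high affinity, and 300 ng/mL, roughly tens of nanomolar, gives substantial occupancy overnight. Streptavidin then labels the captured LPS, and the 500-fold dilution reduces fluorescence from free reagent.

LPS could in principle insert its lipid A tail into either envelope, but to obscure the comparison it would have to push many receptor-free particles over the gate. That is unlikely at this low dose and 4°C, because LPS transfers slowly from aggregates into membranes, especially ordered, cholesterol-rich ones. Both stocks also have essentially the same lipid envelope, so any direct insertion would appear in the vector control and would not explain a difference between them.

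We will report both percentages for each pair and read the excess in the CD14 stock as CD14-dependent LPS binding.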